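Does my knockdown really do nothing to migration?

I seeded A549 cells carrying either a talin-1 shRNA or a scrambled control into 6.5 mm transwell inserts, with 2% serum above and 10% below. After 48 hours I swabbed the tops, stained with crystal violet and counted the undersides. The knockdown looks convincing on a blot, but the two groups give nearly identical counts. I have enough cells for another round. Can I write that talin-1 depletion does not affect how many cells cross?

Best answer: Not yet, because you need to count the lower wells too. Your stain shows cells that crossed and held on. Over two days with serum on both sides, others can drop off, and depleting an adhesion protein may make that more common. More cells could have crossed while the membranes look alike.

Run the next round this way.

1. Keep serum conditions identical between groups, and prepare separate wells for 24, 48 and 72 hours.
2. At each harvest, lift the insert gently and count its underside as before. Save the plate.
3. Collect the lower medium, spin it down and count viable floating cells.
4. Fix the well floor in 70% ethanol, rinse gently twice with PBS, and count about eight random fields at 100×. Scan the entire floor if the cells are scarce or clumped.
5. Convert each surface count to a total: mean cells per field × surface area ÷ field area. Your membrane is about 0.33 cm² and a 24-well floor about 1.9 cm², so adding raw field counts would undervalue the floor roughly sixfold.
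6. Report the underside total, U, and the floor plus floating total, D, separately. Crossing is estimated by U + D, and your stain missed the fraction D/(U + D).

If the knockdown leaves U unchanged but raises D, more cells have accumulated beyond the membrane. A lower U with the same total suggests weaker anchoring with unchanged crossing. If D is negligible in both groups, your original reading stands.

Cells also divide and die after crossing, so check viability and repeat with mitomycin C titrated to stop division without killing. You could start around 0.15 to 0.3 µM. Any claim about speed needs a separate assay, such as wound closure.

If the first plates are gone, that round supports only a statement about cells retained on the underside.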